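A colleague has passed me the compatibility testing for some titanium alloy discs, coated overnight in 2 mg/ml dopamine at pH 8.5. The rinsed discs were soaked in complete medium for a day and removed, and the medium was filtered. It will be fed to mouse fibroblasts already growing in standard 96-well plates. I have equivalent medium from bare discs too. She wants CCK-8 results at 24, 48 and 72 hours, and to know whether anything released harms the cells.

Polydopamine can complicate a viability curve when cells grow directly on a substantial coating. On an otherwise adequate surface, they attach better but divide more slowly, so the signal starts above the control and later drops below it. Reports of this vary between laboratories, and it needs checking by cell counts wherever it might apply.

That effect requires contact, though. Our discs were removed before the medium reached any cells, and every group grows on the same ordinary plastic. I have no reason to expect a crossover, so I can run and interpret this as a normal extract test.

1. I will use wells seeded equally and sparsely enough that controls remain below confluence at 72 hours, with a separate plate for each time point.
2. I will assign replicate wells to coated-disc extract, bare-disc extract, medium incubated without a disc, and a standard cytotoxic positive control. A dilution series of each extract will show any dose dependence.
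3. I will prepare cell-free blanks for each medium, since released material could add color or react with the reagent.
4. At each time point, I will inspect the cells, add 10 µl of CCK-8 per 100 µl of medium, incubate all groups for the same time within the linear range, and read absorbance at 450 nm.
5. I will calculate relative viability as 100 × (sample − its blank) / (medium control − its blank), using controls from the same day.
6. I will repeat with independently prepared extracts and report the means and their spread.

If the extracts match the medium control and the positive control works, I will report no detectable harm under these conditions. A reproducible, dose-dependent drop would point to something released, and I would follow it up with a live/dead stain. My conclusion will cover extracts only, since growth on the discs themselves is a separate question.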